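A cleanup distorts a sample whenever the rejects are rich in what you want. In sequencing surveys of food bacteria, primers for one gene also copy a related gene, which supplies most reads for many species. Deleting these as contaminants makes abundant species look scarce.

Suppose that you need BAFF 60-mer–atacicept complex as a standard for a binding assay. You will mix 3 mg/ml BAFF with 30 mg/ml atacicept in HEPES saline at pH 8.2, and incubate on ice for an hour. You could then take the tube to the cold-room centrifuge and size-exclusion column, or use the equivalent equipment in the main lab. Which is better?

Either route involves a spin, and spinning sorts by solubility without regard to value. In the cold room, the pellet is your pile of deleted reads: loading the supernatant would leave you with essentially no standard.

Choose the main lab. For reasons unknown, the complex precipitates almost totally on ice but redissolves, intact and coated, at room temperature, so don't mistake it for irreversibly crosslinked protein.

1. Confirm that a chilled aliquot clears on warming.
2. Spin the batch briefly while cold, and keep the pellet.
3. Redissolve it in the same buffer at room temperature.
4. Run size exclusion at room temperature.
5. Keep the early peak off ice, and confirm both proteins by SDS-PAGE.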